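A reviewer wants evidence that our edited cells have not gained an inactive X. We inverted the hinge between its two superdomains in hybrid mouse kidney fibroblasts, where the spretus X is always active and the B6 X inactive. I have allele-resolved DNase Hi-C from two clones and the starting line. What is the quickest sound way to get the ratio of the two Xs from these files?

Filter down to contacts between different chromosomes first. Within-chromosome contacts overstate the inactive X, and refolded clones can show more overstatement than the starting line, so using that line as a denominator could hand your reviewer a false gain.

Use deduplicated pairs with MAPQ of 30 or more at both ends, omit contacts between the Xs, and call each end's allele independently. Report B6/spretus on X divided by B6/spretus over pooled, non-outlying autosomes, expecting about 1 for balance. Validation is still limited, so back it up with ChIP input or a karyotype.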